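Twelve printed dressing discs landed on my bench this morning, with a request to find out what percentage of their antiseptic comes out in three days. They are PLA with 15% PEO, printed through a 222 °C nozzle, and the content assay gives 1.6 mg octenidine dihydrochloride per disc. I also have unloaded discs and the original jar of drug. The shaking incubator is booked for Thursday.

I can't trust the jar's solubility after that nozzle. Heated octenidine may still kill bacteria yet hardly dissolve in water, so I could see almost no release from discs able to surrender nearly everything.

I'll start with 2 wt% Tween 20. Before Thursday, I'll heat powder to mimic extrusion and printing, then measure its solubility, S, in that medium at 37 °C. For a threefold margin, each disc needs at least 4.8 mg divided by S.

Evidence for this is sparse, so I'll run water alongside. My report will say that a wound probably receives less than Tween extracts.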